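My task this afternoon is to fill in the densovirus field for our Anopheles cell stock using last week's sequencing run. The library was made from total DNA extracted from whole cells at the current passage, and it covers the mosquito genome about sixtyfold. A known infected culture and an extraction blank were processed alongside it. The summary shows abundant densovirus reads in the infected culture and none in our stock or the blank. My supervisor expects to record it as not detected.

An empty alignment would leave me undecided if these were small RNA reads. Those depend on the host processing viral RNA, and an infected stock can produce essentially none while another produces plenty. This library, however, was made from total DNA. Densoviruses have DNA genomes and replicate through double-stranded forms, which enter an ordinary DNA library whatever the silencing pathways are doing. The run has looked directly for the virus in our own stock, so I can read it in the usual way.

First, I will match the sample identifiers and passage number to the culture log and check read quality. Sixtyfold host coverage is ample for a virus maintained at many copies per infected cell, unless very few cells carry it.

Second, I will confirm that the reference set contains complete mosquito densovirus genomes, including the Anopheles gambiae densovirus, and that all three samples went through the same trimming and alignment settings.

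Third, I will inspect the controls. The infected culture should have coverage along the viral genome, showing that extraction, library preparation and mapping recover this DNA. The blank should have none, as the summary says.

Fourth, I will open our stock's alignment to verify the zero, and make sure that host filtering did not discard viral matches before they were counted.

Finally, provided those routine checks hold, I will enter "densovirus not detected by total DNA sequencing," together with the date, passage, depth, references and control results. Like any negative, it applies to the sampled passage and to the sensitivity of the assay. My supervisor's reading is right, and I can complete the record today without ordering another experiment.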